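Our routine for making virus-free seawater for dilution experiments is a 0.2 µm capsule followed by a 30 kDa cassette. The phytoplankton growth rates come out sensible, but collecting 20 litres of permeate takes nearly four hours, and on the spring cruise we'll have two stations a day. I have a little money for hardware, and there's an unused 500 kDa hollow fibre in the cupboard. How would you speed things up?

I'd spend the money on more 30 kDa membrane area. You're getting about 5 litres an hour, so tripling the area should bring 20 litres down to roughly 80 minutes, provided the pump can supply the extra crossflow. The 500 kDa fibre may be faster, but it could pass the smallest viruses and would change the organic matter in your diluent.

1. Check the cassette's clean water flux first. If it is below about 80% of its original value, clean it as the manufacturer recommends.
2. Check crossflow and pressure. Around 0.7 to 1 bar transmembrane pressure is a reasonable start. Replace tired pump tubing and any clogged capsule.
3. Add cassettes if your holder takes them, or buy a 30 kDa hollow fibre of 1 to 2 square metres. High flux dialysis cartridges are a cheap alternative, once well rinsed and tested.
4. Run both filtration steps at once through an intermediate carboy, and clean straight after each station.

If the money won't stretch, trial the 500 kDa fibre alongside your current method. For any new setup, compare permeate virus counts and phytoplankton growth before sailing, remembering that stained counts miss small RNA and single-stranded DNA viruses.

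At sea, discard the first litre or two of permeate after rinsing, since traces of cleaner can suppress growth.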